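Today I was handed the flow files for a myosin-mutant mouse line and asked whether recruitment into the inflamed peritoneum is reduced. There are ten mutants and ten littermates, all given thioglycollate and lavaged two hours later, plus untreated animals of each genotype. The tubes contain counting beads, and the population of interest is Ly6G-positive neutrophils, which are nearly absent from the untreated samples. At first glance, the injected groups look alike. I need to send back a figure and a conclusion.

I should compare absolute neutrophil numbers per cavity and put a confidence interval on the genotype ratio. That will answer the question I was given.

Equal counts in a possible motility mutant do make me pause. With macrophages three or four days after thioglycollate, the total reflects both entry and loss, and sluggish cells might plausibly do less of each. For those data, I would want a four-hour LPS-versus-PBS exit challenge and transwells before describing migration as normal.

These samples were taken at two hours, though. The neutrophil pool starts near zero and is still filling, with little time for clearance. There is no established population whose slower departure could make up for poor arrival. I can read the count as recruitment, and an exit challenge would add nothing to that question.

My work therefore goes as follows.

1. Before calculating group results, I will agree with the project lead on how small a difference counts as equivalent.
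2. With genotypes masked, I will gate live, single, CD11b-positive, Ly6G-positive cells. I will check the bench records for bloody lavages or failed injections and apply the same exclusion rules throughout.
3. I will use the beads to obtain cell concentrations, correct for dilution, and multiply by lavage volume.
4. I will plot each mouse, showing the untreated animals alongside to document the response.
5. I will compare natural-log counts in the injected groups with Welch's t procedure, then exponentiate the difference and its limits to obtain the mutant-to-control ratio.

An interval wholly below 1 will indicate reduced recruitment, and one inside the agreed margins will show that any difference is too small to matter. If it spans both 1 and a meaningful reduction, I will say that the data are too imprecise. My conclusion will refer specifically to early neutrophil recruitment, and I can write it from the files I have.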